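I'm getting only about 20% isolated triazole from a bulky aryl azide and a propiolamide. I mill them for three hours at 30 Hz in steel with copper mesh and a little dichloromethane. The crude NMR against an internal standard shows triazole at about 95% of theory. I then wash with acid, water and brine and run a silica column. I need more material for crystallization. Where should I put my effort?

A hasty diagnosis would blame the copper for product lost afterward. Sodium ascorbate and 6–8 h of milling can help when bulky partners remain largely unreacted on mesh. Your crude NMR shows that the triazole has already formed almost quantitatively, so keep your milling conditions and troubleshoot recovery as usual.

Assay the organic layer after washing, and the pooled column fractions, against your standard. If product disappears during washing, check for precipitate and back-extract the aqueous layers. If it disappears on silica, try a stronger eluent or crystallize the washed crude directly.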